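Warm a Triton X-114 extract and it separates into two layers, with lipid-anchored proteins in the detergent. Aggregated ones partly stay in the water and seem anchorless, probably because clumping buries the lipid. Unfolding them first corrects this. In general, a feature must be exposed to be counted.

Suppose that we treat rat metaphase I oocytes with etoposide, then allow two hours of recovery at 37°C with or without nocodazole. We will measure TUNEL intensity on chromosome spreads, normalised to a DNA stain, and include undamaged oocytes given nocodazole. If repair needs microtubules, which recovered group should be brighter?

The groups may differ in packing as well as in breaks, and tightly packed or tangled material can conceal what an assay seeks.

| Extract | Oocyte |
|---|---|
| Lipid anchor | DNA end |
| Detergent | Labelling enzyme |
| Aggregate | Disorganised bivalent |
| Apparently unanchored | Apparently repaired |

The nocodazole group could therefore be dimmer even with impaired repair. In mice, damaged bivalents recovering without microtubules lose their organisation, and TUNEL can drop below control levels despite persistent damage, probably through under-detection. In rats this is a suspicion to test.

- Score cruciform shape after damage and recovery in the drug. In mice, nocodazole alone and labelling straight after damage both give false reassurance.
- No equivalent of the unfolding step is established, so run comet assays on undamaged, freshly damaged and recovered oocytes, with and without drug.
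- Read low TUNEL with persistent tails and disorganised bivalents as undetected damage.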